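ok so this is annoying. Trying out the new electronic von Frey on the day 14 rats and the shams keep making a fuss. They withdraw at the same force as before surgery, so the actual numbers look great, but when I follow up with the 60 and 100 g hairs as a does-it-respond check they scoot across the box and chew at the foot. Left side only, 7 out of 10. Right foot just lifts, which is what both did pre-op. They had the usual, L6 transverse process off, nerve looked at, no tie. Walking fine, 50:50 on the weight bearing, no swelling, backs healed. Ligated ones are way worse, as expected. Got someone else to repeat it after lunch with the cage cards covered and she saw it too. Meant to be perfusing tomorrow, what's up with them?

Most likely they have real, mild hyperalgesia from the sham surgery. Muscle retraction and bone removal can leave that side overreacting to noxious forces at two weeks, despite normal thresholds and weight bearing. Next likeliest is minor L4/L5 nerve bruising during process removal.

Sham hyperalgesia varies between labs, so retest before perfusing, blinded and rested, alongside age-matched naives. Apply ascending hairs to 100 g, five times each per foot, scoring 0 nothing, 1 twitch, 2 withdrawal, 3 escape, 4 licking or biting. Compare areas under the curve above pre-op threshold. Add a few pinpricks, timing licking and guarding. Skip the electronic probe to exclude sensitisation from repeated poking. If staining for Fos or pERK, leave a day before perfusion.

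Collect both sides' L4/L5 ganglia for ATF3 and lumbar cord for Iba1, from naives too. Substantial left-sided ATF3 favours nerve injury, though cut back muscle can label some neurons.

Keep all ten as surgical controls and report it, without calling them pain-free. Next time, record pre-op curves, add anaesthesia-only controls and consider day 28, when it may have faded. If it recurs, add shams with the process intact.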